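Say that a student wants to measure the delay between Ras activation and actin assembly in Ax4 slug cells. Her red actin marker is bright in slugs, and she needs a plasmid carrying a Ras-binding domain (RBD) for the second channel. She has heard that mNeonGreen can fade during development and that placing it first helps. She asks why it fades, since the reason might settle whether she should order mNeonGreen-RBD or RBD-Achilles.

**1. How much is known about the cause?**

The cause is unsettled. Plasmid-expressed mNeonGreen, alone or behind a partner, can go largely dark between growth and the slug stage, with results varying among labs. Promoter decline alone cannot explain this, since Achilles stays bright under the same promoters. A free mNeonGreen C-terminus might trigger degradation, or the constructs might be poorly expressed during development.

**2. Which construct should she order?**

She should order RBD-Achilles. Putting mNeonGreen first preserves more signal with Lifeact, but if poor expression is responsible, that benefit might not carry over to RBD. Her delay measurement needs both colors in the same cell, so a faded Ras probe would leave little to time.

**3. What should she do before timing anything?**

She should image growing cells and roughly ten entire slugs at identical settings (488 nm excitation, 525/50 filter), subtracting untransformed-cell background. A few correctly labeled cells are not enough. Once the probe is bright and properly localized across the slugs, she can pair it with the red marker and measure the delay.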